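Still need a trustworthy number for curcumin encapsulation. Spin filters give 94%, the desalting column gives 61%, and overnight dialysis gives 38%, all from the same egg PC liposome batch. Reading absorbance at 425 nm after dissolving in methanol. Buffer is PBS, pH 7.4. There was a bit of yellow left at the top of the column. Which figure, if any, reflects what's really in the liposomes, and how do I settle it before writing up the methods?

The column's 61% is probably closest, but I wouldn't report it yet. Curcumin barely dissolves in PBS, so spin filters count precipitate as encapsulated, while overnight dialysis allows leakage and degradation at pH 7.4. The yellow band is probably precipitate, though columns also lose liposomes.

To settle it:

1. Save some uncleaned fresh suspension, then spin the rest at 10,000 g for 10 minutes to pellet crystals, assuming small, extruded or sonicated vesicles.
2. Run the supernatant through a column presaturated with empty liposomes and rinsed, keeping samples dark.
3. Measure curcumin in methanol and phospholipid by Stewart assay, which tolerates PBS, before and after cleanup.
4. Divide the final curcumin-to-lipid ratio by the starting ratio, and report that percentage from three preparations.

A lipid-free curcumin control should leave almost nothing in the liposome fractions.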